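An immunologist would naturally assume that two T cell receptors giving equal overnight signals are equally sensitive. But the activation marker, CD69, climbs to a plateau, letting a weak receptor catch up. A gap that is plain at four hours can be gone by morning. Any system that keeps changing can erase a difference before it is read.

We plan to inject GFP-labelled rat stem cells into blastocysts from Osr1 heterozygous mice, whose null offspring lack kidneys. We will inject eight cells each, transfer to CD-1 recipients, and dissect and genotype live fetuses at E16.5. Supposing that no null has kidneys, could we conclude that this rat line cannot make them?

This plan also reads its outcome once, days after the event, and whatever disappears meanwhile will seem never to have existed. E16.5 corresponds to the overnight reading, although here the difference vanishes through death. Rescue needs roughly 30–40% rat cells in the tail, and such embryos do not survive beyond about E14.5, probably because of heart defects. The surviving nulls would be those with too few rat cells, so a capable line could be discarded. Since death also limits how far kidneys mature, early collection needs pairing with culture.

1. Collect at E13.5, eleven days after transfer into E2.5 recipients.
2. Record viability, host genotype and kidney number.
3. Measure tail chimerism by flow cytometry, and plot kidney number against it for each genotype. If no null reaches about 30–40%, report absent kidneys as inconclusive.
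4. For later differentiation, culture kidneys on filters in DMEM with 10% serum for five to seven days.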